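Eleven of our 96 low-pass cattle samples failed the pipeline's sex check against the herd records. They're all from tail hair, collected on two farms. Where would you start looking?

I'd start by plotting X to autosome depth against normalised Y depth for all 96, marked by farm and plate position. That separates confident mismatches from uncertain calls, and points to one of these causes:

1. Sample or record mix-ups are my best bet if the eleven sit cleanly in the opposite cluster. Clustering by collection day suggests envelopes or tag numbers, while a plate pattern suggests a shifted sample sheet or loading error. Compare imputed genotypes with existing chip data or recorded parents, then correct the labels.
2. Poor DNA yield is likely if they have few unique reads or high duplication. Re-extract from 20 to 30 hairs with visible roots, using only the bottom centimetre.
3. Mixed hair gives intermediate X ratios with some Y signal, since tails and pliers pick up material from other animals. Look for mixed mitochondrial haplotypes, and resample with clean, dry hair.
4. The check itself is at fault if the depths agree with the records. Calls based on X heterozygosity are unreliable at low coverage, so use depth, exclude the pseudoautosomal region and confirm that your reference includes a Y.

For anything unresolved, take an ear punch and photograph the tag at the same time. If you find swaps, check identity across both farms' samples, because swaps between animals of the same sex pass unnoticed.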